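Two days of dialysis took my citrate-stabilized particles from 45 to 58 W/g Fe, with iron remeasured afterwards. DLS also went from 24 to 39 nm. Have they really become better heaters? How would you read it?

Not necessarily. Citric acid can etch particles, especially during warm, acidic coating, leaving dissolved iron that counts in the assay but doesn't heat. If dialysis removed about 22% of your iron in that form, it would explain the whole rise. Pass any retained original through a 3 kDa centrifugal filter, then digest and assay the filtrate, or the dialysate if you kept it. Alternatively, compare heating per unit saturation moment, with the linear high-field slope subtracted. If that is unchanged, the particles are no better.

Dialysis probably also stripped some citrate and let the particles form small clusters, the likelier cause if they were already well washed. Clustering changes their magnetic relaxation and can raise heating without any change in the cores. The gain may not survive at other fields or in tissue, and further aggregation could reverse it.

Make sure the 29% rise exceeds your measurement scatter, since a low iron result would also inflate it. Assay the dialysed fluid and the original together, then heat them in triplicate at matched concentration, volume, field and starting temperature. Repeat DLS in the same diluent, such as 10 mM NaCl at pH 7, because salt removal alone can shift the apparent size.

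The quickest test of clustering is to add sodium citrate back to an aliquot, at 2 to 5 mM and pH 7, sonicate briefly and leave it overnight. If size and heating both fall, you have good evidence, although no change could mean irreversible clusters. For biological use, also compare both samples in agarose to see whether the gain survives restricted movement.

If size and heating hold for two weeks, report 58 W/g total Fe after dialysis, alongside the new size and field conditions. If the size keeps climbing, dialyse the next batch for less time or against 1 mM citrate.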